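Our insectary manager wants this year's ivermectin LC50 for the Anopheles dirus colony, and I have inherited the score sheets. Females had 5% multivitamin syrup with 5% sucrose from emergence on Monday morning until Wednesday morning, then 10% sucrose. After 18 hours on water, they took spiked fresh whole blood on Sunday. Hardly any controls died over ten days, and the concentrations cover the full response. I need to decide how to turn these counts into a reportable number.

The syrup makes me look at the dates. When multivitamins continue right up to the fast, An. dirus can appear considerably more tolerant of ivermectin, and good control survival gives no warning. Monday morning to Wednesday morning is only 48 hours, though. That short exposure avoids most of the rise in LC50 and may help survival, so the prolonged feeding that would worry me did not happen.

The meal is also the right one. Plasma would have understated killing in this species, although it overstates killing in An. minimus. These females had fresh blood, which leaves nothing to convert.

I will go ahead with the ordinary fit, using deaths out of engorged females at each concentration C:

Mortality = b + (1 − b) × C^h / (LC50^h + C^h).

The controls stay in to help estimate the baseline b, and the slope h is free to vary. After looking over the residuals, I will send the manager the LC50 as fitted, with its confidence interval and a line describing the diet and meal.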